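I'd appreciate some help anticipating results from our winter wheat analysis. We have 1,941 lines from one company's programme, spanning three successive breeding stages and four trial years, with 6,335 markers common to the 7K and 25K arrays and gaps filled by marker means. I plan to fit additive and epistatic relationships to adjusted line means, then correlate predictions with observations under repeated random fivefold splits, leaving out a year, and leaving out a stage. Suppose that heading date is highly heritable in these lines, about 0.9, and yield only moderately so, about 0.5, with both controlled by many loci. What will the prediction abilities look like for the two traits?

Your years and stages are also cohorts of related lines, so I would first consider whether genetic grouping could drive the correlations. That would require well-separated groups with substantially different trait means. Successive stages of one company's programme generally share parents and are drawn from one another, so I would expect overlapping families with modest differentiation. Both traits also share the same lines and splits, and your year and stage holdouts already show how much prediction depends on close relatives. Structure is unlikely to change the ranking.

Heading date should be predicted clearly better than yield. Prediction ability is approximately accuracy multiplied by the square root of heritability, giving ceilings of about 0.95 and 0.71. Heading date gains twice, because its training records are more informative and its validation records less noisy. With about 1,550 training lines per fold and ample markers for elite wheat, my rough estimates under random fivefold splits are 0.7 to 0.85 for heading date and 0.45 to 0.6 for yield.

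Leaving out a year or stage should lower both, since fewer close relatives remain in training. Rough figures would be 0.5 to 0.7 for heading date and 0.2 to 0.45 for yield, which is more sensitive to season and has less variance left in the most selected stage. Epistasis will probably add a few hundredths at most, and heading date should stay ahead under all three schemes.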